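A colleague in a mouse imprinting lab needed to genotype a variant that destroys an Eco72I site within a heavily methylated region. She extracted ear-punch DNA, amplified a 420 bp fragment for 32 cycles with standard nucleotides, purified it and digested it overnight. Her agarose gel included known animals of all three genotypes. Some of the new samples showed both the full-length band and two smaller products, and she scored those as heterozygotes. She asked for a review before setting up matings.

Her scoring is appropriate, provided the ordinary controls behaved.

Methylation complicates an Eco72I pattern when the molecules entering the digest carry methyl groups at the site. Fully methylated sites resist, and sites methylated on one strand are partly cut, so a mixed pattern can appear without any genetic difference. Here the digest followed PCR with standard nucleotides. The copies are unmethylated, and the original genomic strands are far too scarce to affect the visible bands. Methylated standards and a correction for partial protection would add nothing.

She can finish the genotyping in the usual way.

1. Inspect the no-template reaction, or run one if it was omitted. A product of the target size there means that contamination must be resolved first.

2. Check that undigested PCR product gives a single band at 420 bp, so that nonspecific products cannot be mistaken for digestion fragments.

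3. Examine the known animal with the site on both alleles. Its product should be completely cut. If full-length DNA remains, repeat with less DNA or fresh enzyme.

4. Confirm that the known animal lacking the site gives only the full-length band, and that the known heterozygote gives all three bands. The two smaller sizes should add up to about 420 bp.

5. Score each new animal against those patterns. Products alone indicate two alleles with the site, the full-length band alone indicates two variant alleles, and all three bands indicate a heterozygote.

6. Repeat or sequence any sample whose bands are faint or whose pattern differs clearly from the controls.

She should not require exactly half of a heterozygote's DNA to be cut. Strands from different alleles can pair late in PCR, and those mismatched duplexes generally resist digestion. The known heterozygote is the right reference, and animals that match it can go into the breeding plan.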